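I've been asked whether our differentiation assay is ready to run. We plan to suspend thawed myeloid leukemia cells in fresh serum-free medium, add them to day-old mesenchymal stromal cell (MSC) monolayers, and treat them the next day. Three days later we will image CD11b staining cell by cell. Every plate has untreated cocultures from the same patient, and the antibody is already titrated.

Most people would worry about spontaneous differentiation, but the matched untreated wells will account for that.

I'm less comfortable with adding new cells, in medium no cell has lived in, to a sheet that has to remain intact. Sheets treated this way sometimes tear and bunch up, and nobody knows why. Mine is the MSC layer. If it bunches, leukemia cells will be caught in masses that the software can't segment, and my percentage of positive cells will describe only the stragglers.

So it isn't quite ready. Leukemia cells in fresh medium can detach MSC, and limited evidence favors delivering them in MSC-conditioned medium. I'll put separate, rinsed dishes of 70% confluent MSC into screening medium three days before the thaw. The freshly centrifuged supernatant will carry the leukemia cells into undrained wells, making one third of the final volume. I'll look for holes before treatment and compare baseline CD11b between media, since that readout hasn't been validated.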